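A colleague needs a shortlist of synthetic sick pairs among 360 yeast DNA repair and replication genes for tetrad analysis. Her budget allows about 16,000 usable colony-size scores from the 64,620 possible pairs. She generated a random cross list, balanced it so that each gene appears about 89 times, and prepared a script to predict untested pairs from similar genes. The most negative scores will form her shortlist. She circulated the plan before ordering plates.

The shortlist will depend heavily on predictions, so I would change the cross list. Although 89 measurements per gene sounds ample, two genes can be compared only where their partners coincide. At quarter coverage, that is about 360 × 0.25², or roughly 22 partners, and balancing does not improve the average. Chance resemblances could then decide which tetrads get dissected.

With half or more of the pairs untested, a common panel can predict better. She should draw 46 genes at random and cross each against all 359 others. This takes 46 × 314 + 46 × 45/2 = 15,479 scores and roughly doubles the overlap.

The remaining 521 should be random pairs among the other 314 genes, withheld from neighbor ranking, features and fitting. Their correlation with her predictions tests the block that most candidates will come from, which cross-validation on panel pairs may misrepresent. Candidates resembling no panel member deserve extra caution.

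Panels have not helped everywhere, and the overlap explanation is unproven. Before ordering, she should repeatedly mask a comparable dense map to 25% coverage under both plans.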